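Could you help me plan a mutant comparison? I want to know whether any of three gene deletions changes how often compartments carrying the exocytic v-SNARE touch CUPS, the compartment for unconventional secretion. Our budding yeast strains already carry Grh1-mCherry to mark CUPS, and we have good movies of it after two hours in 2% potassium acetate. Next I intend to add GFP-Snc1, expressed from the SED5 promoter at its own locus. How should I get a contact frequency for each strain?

Change the reporter to Snc2 before building these strains. At this expression level, GFP-Snc1 goes diffuse in nearly every acetate-starved cell, so even your wild type would appear to have almost no contacts. Its paralog Snc2 stays bright on a remodeled trans-Golgi network (TGN).

1. Integrate one N-terminal GFP at SNC2, under the SED5 promoter, in each Grh1-mCherry strain.
2. Confirm the identity of the large puncta in companion strains carrying GFP-Snc2 and Drs2-3xmCherry. Drs2 spans the membrane, whereas peripheral Golgi markers can detach during starvation.
3. For each genotype, count the cells with foci in each channel. Otherwise, losing a compartment could pass for a contact defect.
4. Collect whole-cell stacks about every ten seconds, matching movie length and starvation time between strains.
5. Divide the number of cells showing a contact by the number filmed, and also report the fraction among cells with both structures.

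Contacts are brief and may appear in only about a tenth of cells, so film generously. That expectation rests on one strain background, so establish your own wild-type baseline first.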